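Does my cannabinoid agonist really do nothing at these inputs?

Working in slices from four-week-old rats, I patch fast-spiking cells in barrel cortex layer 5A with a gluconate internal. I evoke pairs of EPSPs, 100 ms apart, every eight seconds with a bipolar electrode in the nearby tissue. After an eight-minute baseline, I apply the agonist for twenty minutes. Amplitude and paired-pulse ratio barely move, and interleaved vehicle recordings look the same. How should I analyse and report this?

The usual approach is to compare the drug period with the baseline, and its weakness is that a rising baseline can cancel real inhibition. In layer 5A, that is a concern when a presynaptic pyramidal cell is held whole-cell, because dialysis seems to increase its release enough to nearly double the EPSP within half an hour.

You stimulate with a bipolar electrode, so no pipette is exchanging the contents of the presynaptic cells. That cause is absent, and your steady vehicle recordings agree. The ordinary comparison is appropriate, with no extra waiting period or cell-replacement experiments.

1. Apply your normal quality criteria to both groups. Require a flat baseline, a steady membrane potential, unchanged stimulus settings and access resistance within 15% of its starting value.

2. Measure the short-latency EPSP in the same way throughout, avoiding later polysynaptic components. Plot means of five sweeps to display the time course.

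3. Average the 60 baseline sweeps and the last 60 sweeps in agonist. Divide the second average by the first for each cell, and use identical windows for vehicle.

4. Obtain the paired-pulse ratio in each window by dividing the mean second response by the mean first response. Avoid averaging single-sweep ratios, which small first responses can inflate.

5. Estimate the difference between agonist and vehicle for both measures, with confidence intervals, allowing for cells that share an animal. The interval tells readers how much inhibition your data could have missed.

6. As with any negative drug result, confirm that your stock and perfusion work on a response known to be sensitive.

If the intervals are narrow and include no change, report that the agonist had little or no effect on these evoked responses at that concentration. Describe them as locally evoked excitatory inputs, since your electrode can recruit axons from several sources.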